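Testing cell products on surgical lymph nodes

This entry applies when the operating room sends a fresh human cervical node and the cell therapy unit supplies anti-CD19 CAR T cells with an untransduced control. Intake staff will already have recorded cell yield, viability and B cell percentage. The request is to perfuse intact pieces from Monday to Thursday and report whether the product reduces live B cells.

Most people reach first for collagen sponges, but these allow lymphocyte washout and reduce viability.

1. Instead, set four 3 mm cubes in 300 µL of 0.5% agarose (40 °C) before perfusing, because gel retains cells better.
2. On Tuesday, add one CAR T cell per tissue B cell to the medium. Leave the agarose intact, because a few effectors enter despite its pore size.
3. On Thursday, compare live B cells with the untransduced control, because two days allows measurable depletion.

Evidence is limited, so pilot both mounts first.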